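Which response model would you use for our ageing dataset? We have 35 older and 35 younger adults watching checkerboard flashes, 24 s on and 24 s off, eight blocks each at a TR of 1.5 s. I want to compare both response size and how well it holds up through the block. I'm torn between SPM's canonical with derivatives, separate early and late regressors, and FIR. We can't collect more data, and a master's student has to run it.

I'd use separate early and late regressors. They address both questions, and a master's student can run them in standard SPM. Split each block into two 12 s boxcars, convolve each with the canonical HRF, and include motion parameters and the default 128 s high-pass filter. Enter them as separate conditions and leave rest unmodelled.

The contrast [0.5 0.5] gives response size, and [1 -1] gives the decline through the block. Extract both as percent signal change from a visual cortex ROI, ideally atlas V1 restricted to grey matter and the stimulated eccentricities, then compare groups with Welch's t-tests. A smaller response will also fall by less in absolute terms, so check the late-to-early ratio too, provided everyone's early response is well above zero.

The canonical with derivatives is better for brief events with small timing differences. It assumes constant drive throughout a block, so none of its parameters cleanly measures how well the response holds up. FIR is better when the shape is unknown, but gives noisier estimates and leaves you to reduce many bins to one answer.

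I would still plot the ROI's average time course over the 48 s cycle for each group, as both your figure and your model check. Simple block averaging is enough, whereas an FIR covering all 32 scans of the cycle would be collinear with the constant unless you have extra rest. Look for a slower rise in older adults, which lowers the early estimate and can masquerade as a better sustained response. If you see it, fall back on comparing windows clear of the rise, such as 9 to 15 s and 21 to 27 s.

Also measure each person's undershoot about 6 to 10 s after the block ends, relative to the 4 s before onset, checking that the signal has recovered by then. Each flash's undershoot subtracts from later responses, so a group with a weaker one can seem to adapt less, even in the ratio. If undershoots look different, report the decline with and without undershoot as a covariate, since adjusting can also remove real age effects.

Have the student script and check two people per group before batching the rest. In the write-up, describe these as BOLD differences, since ageing also alters the vasculature.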